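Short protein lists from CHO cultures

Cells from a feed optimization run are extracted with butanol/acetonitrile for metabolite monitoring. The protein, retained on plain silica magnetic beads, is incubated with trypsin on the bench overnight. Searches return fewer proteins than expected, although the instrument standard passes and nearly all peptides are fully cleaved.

Suspect the digestion despite the excellent cleavage score. That score omits protein left on the beads, so the least productive method can appear the most complete. Suspend fresh bead samples in rapid digestion buffer and shake with heat-stable rapid trypsin (1:10 enzyme:protein) at 60 °C for 40 minutes. A list about a quarter longer is a reasonable expectation, possibly because heat exposes aggregated protein. The gain is not established across cell types, so verify it by counting proteins from about four equal-input replicates per method.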